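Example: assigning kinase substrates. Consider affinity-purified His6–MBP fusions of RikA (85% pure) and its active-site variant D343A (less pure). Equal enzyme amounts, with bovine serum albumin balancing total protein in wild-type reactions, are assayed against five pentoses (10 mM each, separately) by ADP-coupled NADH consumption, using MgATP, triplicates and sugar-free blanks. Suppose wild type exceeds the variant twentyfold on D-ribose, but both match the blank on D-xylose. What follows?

I am watching NADH disappear in response to ADP from any source, so I first ask what I would see if RikA did nothing to ribose. Contaminating ATPases or NADH oxidases would also run in the sugar-free blanks. A host ribokinase would be sugar-dependent, but it should be at least as evident in the less pure variant, prepared by the same route. It would need roughly twentyfold enrichment in the cleaner preparation to explain this result, which seems unlikely.

Then I wonder about the albumin, since only wild-type reactions receive it. It can protect a dilute enzyme from adsorption and shift the rate modestly, but it has no ribokinase activity, and the variant reactions contain the same total protein. It cannot appreciably sequester 10 mM sugar, and any background it introduced would also appear with xylose. I cannot get a ribose-specific twentyfold difference from that.

I conclude that RikA phosphorylates D-ribose and that Asp343 is important for this activity, consistent with its active-site position. D-xylose is not a detectable substrate at 10 mM under these conditions, with the ribose result showing that both the enzyme and the coupling system were working.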